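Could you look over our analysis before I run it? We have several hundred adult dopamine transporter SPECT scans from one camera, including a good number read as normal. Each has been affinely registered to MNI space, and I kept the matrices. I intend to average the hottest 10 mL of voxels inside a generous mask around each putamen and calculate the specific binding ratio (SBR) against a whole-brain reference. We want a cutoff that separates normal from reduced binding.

Scale each scan's voxel count by DET^0.6, where DET is the determinant of its native-to-template affine matrix.

Registration enlarges the striatum by the same factor as the head, yet striatal volume naturally grows only as roughly intracranial volume^0.4. Its registered volume therefore goes as DET^0.6. A small-headed patient ends up with an oversized striatum, from which a fixed 10 mL takes only the brightest core. That inflates SBR and can hide disease, while large heads are biased downward.

1. Calculate DET = |det(A[:3,:3])|, with A mapping native millimeters to template millimeters. Strip out voxel-size scaling, and invert any matrix stored the other way round.
2. Confirm that smaller heads have larger DET, since a reversed matrix would worsen the bias. Expect about 0.9 to 2.0, centered near 1.4.
3. Set the count per side to N = round((10,000 mm³ / voxel volume) × DET^0.6). For 2 mm voxels, that is round(1250 × DET^0.6). Make sure both masks comfortably exceed your largest N.
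4. Compute SBR = (mean of the N hottest voxels / reference uptake) − 1, and classify each patient by the lower side.
5. Derive the cutoff from corrected values. Normal SBR will fall by around a tenth, so existing limits will not carry over.
6. In the normal scans, regress SBR on DET with both fixed and scaled counts. The positive relationship should weaken, although some will remain. Also check that normal values cluster more tightly and separate better from reduced ones.

Expect a modest gain in classification, with better sensitivity and possibly a little less specificity. Do run the last step, because evidence across cameras is thin. The exponent also reflects the whole striatum in older adults and may undercorrect the putamen.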